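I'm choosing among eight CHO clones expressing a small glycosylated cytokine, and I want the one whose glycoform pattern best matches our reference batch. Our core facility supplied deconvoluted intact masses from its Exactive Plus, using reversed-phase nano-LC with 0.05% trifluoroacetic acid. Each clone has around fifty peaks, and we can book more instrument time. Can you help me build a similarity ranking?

Rerun the clones and reference with All Ion Fragmentation (AIF) at the minimum 10 eV before scoring them. Your lists probably include trifluoroacetic acid adducts, so a ranking could partly reflect how much acid stayed attached. The collision cell can reduce these to a few percent, while in-source dissociation may make no difference even at 100 V.

If you can give up a little separation, use 0.05% difluoroacetic acid as the sole modifier too. That combination should remove nearly all adducts, whereas cutting back or blending the original acid will not.

Because experience across proteins is sparse, try this on the reference first, switching each activation mode on and off in triplicate. Beside major, moderate and minor glycoforms, measure satellites at one to three multiples of 113.993 Da, or 96.002 Da with difluoroacetic acid. Their ratio to the parent should fall without additional sialic acid loss (291.095 Da).

Finally, retain cleanly resolved glycoforms exceeding one fixed threshold in all three runs of a sample. Normalize each profile to 100% and rank clones by the smallest summed absolute difference from the reference.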